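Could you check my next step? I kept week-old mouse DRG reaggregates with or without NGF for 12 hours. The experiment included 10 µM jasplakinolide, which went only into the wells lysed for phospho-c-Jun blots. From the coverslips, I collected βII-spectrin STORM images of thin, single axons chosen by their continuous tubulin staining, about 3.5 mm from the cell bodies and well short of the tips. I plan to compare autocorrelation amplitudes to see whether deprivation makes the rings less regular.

Go ahead with the amplitude comparison. A periodicity score becomes misleading when a treatment also removes spectrin from parts of the axon, as 10 µM jasplakinolide can. Coverage then needs its own measurement to distinguish absent spectrin from disordered spectrin. Your drug went only into the blotting wells, so none of the imaged axons encountered it. Twelve hours without NGF disturbs spectrin's arrangement while leaving its coverage intact, and your axons have not fragmented. You have also avoided the proximal region, where even healthy axons may show weak rings.

Project the localizations onto each axon's long axis in 10 nm bins. Divide the profile into successive 1,900 nm pieces, calculate their autocorrelations, and combine these into one mean curve for that axon. Its amplitude is the height of the peak around 190 nm above the trough around 95 nm. Compare fed and deprived groups using identical settings, accounting for axons that share a culture. You can read a lower amplitude after deprivation as a loss of regularity.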